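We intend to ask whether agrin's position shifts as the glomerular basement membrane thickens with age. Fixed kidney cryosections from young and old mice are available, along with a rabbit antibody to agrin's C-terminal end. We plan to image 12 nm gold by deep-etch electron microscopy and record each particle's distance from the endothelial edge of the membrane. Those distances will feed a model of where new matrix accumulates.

The model needs enough particles to define agrin's distribution, so the labeling method comes first. With this primary, a 12 nm anti-rabbit gold secondary marks mouse glomerular basement membrane very sparsely, although agrin is easy to see by fluorescence. Such counts would give unreliable positions and could be mistaken for protein loss.

All sections will therefore receive primary, unconjugated goat anti-rabbit IgG as a bridge, and 12 nm anti-goat gold, with washes between them. This reveals two agrin layers. We will block with IgG-free bovine serum albumin, process both ages together and include no-primary sections to measure background.

For each mouse, we will plot particle distances, locate the layer centers and calculate their separation. The mouse will be the unit of comparison. The size of the bridge's gain is not established, so counts will not be converted into amounts of protein.

Antibody dimensions suggest that the bridge adds up to roughly 10–15 nm between target and particle. Layers about 135 nm apart stay distinct, but we will not try to resolve sublayers 10–20 nm apart. We will fit the model to the bridged layer centers.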